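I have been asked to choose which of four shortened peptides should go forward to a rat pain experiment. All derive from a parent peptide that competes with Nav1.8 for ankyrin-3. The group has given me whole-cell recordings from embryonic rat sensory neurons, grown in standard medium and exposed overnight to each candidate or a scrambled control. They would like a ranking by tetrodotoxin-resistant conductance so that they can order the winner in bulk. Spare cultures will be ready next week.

Before ranking anything, I need recordings in which a good candidate could win. These neurons were resting, and loosening the ankyrin interaction measurably lowers conductance only in sensitized or injured cells. Sorting the existing values could mean buying whichever peptide noise or toxicity favored.

I will give next week's cultures nontoxic doses for 24 hours, including parent and scramble. Each coverslip then gets 250 µM 8-Br-cAMP for 30 minutes at 37°C, immediately before a short recording session. Small unstimulated groups will show whether stimulation raises scramble conductance and whether any candidate suppresses resting current, which would suggest toxicity or direct block.

In 500 nM tetrodotoxin, I will calculate conductance as peak current density divided by (test voltage − reversal potential). My ranking will use the reduction against stimulated scramble, adjusted for culture, with confidence intervals. I need 16 × (SD/difference)² cells per group for one comparison, and more for four candidates.

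The published evidence is slim, so the parent will set my local benchmark. If sensitization fails, I will repeat the run before eliminating anyone.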